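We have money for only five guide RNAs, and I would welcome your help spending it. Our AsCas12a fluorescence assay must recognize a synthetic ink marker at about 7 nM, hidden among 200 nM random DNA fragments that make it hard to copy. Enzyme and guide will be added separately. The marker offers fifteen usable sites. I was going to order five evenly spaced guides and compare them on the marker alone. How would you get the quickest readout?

Spend the money on five guides whose seeds, the first eight spacer bases, are purine-rich and low in GC. Random DNA like your masking fragments slows some AsCas12a guides severalfold more than others, and purine-rich seeds generally lose the least speed. A comparison on marker alone can therefore pick the wrong winner. Run all five in triplicate with the masking DNA at 200 nM, subtract no-target controls and measure the time to half-maximal fluorescence. Build your assay around the guide with the shortest time in that mixture.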